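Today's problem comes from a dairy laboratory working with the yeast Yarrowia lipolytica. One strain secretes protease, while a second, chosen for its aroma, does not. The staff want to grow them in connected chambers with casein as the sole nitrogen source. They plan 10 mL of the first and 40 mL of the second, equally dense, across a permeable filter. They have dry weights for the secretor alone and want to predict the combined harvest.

The usual approach is to borrow the secretor's yield and allow a longer lag. Its flaw is the assumption that the secretors will eventually multiply. They alone pay for protease, and their neighbours may remove so much of the released food that growth never gets going. You cannot count on them making extra enzyme to compensate.

So ask first whether digestion is essential. Grow the aroma strain alone in this medium. If it thrives, it has accessible nitrogen, and you should not expect collapse.

Now count across the filter. Multiply each strain's density by its volume, and divide the aroma strain's number by the total. Here we get forty over fifty, or 80%. Exchange the chambers and we get 20%. For Bacillus on protein, that exchange can make the difference between no measurable growth and healthy growth of both partners.

Does our yeast behave that way? We have to find out. The Bacillus evidence is narrow, and other systems disagree. Their mixtures sometimes close the gap with pure producers, or even do better, depending on conditions such as substrate supply.

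Fix the chamber arrangement, then, so that position cannot confuse us. Adjust the inocula to give zero, twenty, fifty and eighty percent non-producers, and run that series at several casein concentrations. Above all, let every mixture reach its own plateau. Stop when the pure secretor stops, and you may record lateness as loss.

Plot total yield against starting fraction to see whether it falls. Then calculate the aroma strain's relative fitness by dividing its final share by its starting share. Remember that it can win a larger share of a tiny harvest.

If a pairing appears to fail, you need two controls. Secretors opposite sterile medium reveal whether dilution alone explains it. The same pairing on readily usable nitrogen, such as glutamate, shows whether both strains can grow once digestion is unnecessary.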